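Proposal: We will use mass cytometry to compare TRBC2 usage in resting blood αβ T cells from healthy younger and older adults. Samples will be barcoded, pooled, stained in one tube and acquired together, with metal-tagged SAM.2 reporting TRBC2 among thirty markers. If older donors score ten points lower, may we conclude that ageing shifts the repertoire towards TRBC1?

Review: Batch effects are the obvious objection, but pooling answers it. My concern is that unlabelled cells are assumed to belong to the other class. Where positives barely clear background, slightly less signal moves many across the boundary without changing their identity.

If older donors' cells bind a little less SAM.2, missed TRBC2+ cells would masquerade as a repertoire shift. This clone can undercount in indirect fluorescent staining, though laboratories disagree, and with a metal tag it is only a suspicion to be tested.

Because one anti-TRBC2 reagent cannot stand in for another, validate this conjugate alongside tagged JOVI.1, for TRBC1, in several donors of each age. Live, single CD3+TCRγδ− cells should form two distinct clusters, with about 3% or fewer unstained by both. If many are unstained despite clear TRBC1 separation, try JX1.1 or KFNM, as normalising to single positives leaves bias. Infer usage from TRBC1-negative cells only as a fallback, in healthy samples with two clean peaks. Otherwise, base the claim on validated dual staining, counted over all αβ T cells.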